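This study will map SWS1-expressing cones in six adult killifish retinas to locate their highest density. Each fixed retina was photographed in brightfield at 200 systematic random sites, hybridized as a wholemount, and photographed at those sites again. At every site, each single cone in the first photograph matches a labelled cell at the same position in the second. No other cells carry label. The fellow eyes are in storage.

Densities will be calculated directly from the labelled cells. Such counts can mislead when hybridization removes photoreceptors or leaves patches unlabelled, because the resulting gaps depress densities and can move peaks. In those circumstances, the label would serve to identify the cone type, and an unhybridized retina would supply the numbers.

Here, the paired photographs account for every single cone at every sampling site. All remain in place and all are labelled, so the counts are affected by neither loss nor failed labelling. Their unchanged positions also exclude appreciable shrinkage. The stored eyes are therefore not needed.

We will count SWS1-positive cells in an unbiased frame at each site and divide by the frame's area in mm². We will report the coefficient of error for each retina, with a target below 0.1. Site densities will be smoothed using a Gaussian kernel matched to the sampling interval. Peak density and location will be read from each animal's map and summarized across animals, with no adjustment for missing cells.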